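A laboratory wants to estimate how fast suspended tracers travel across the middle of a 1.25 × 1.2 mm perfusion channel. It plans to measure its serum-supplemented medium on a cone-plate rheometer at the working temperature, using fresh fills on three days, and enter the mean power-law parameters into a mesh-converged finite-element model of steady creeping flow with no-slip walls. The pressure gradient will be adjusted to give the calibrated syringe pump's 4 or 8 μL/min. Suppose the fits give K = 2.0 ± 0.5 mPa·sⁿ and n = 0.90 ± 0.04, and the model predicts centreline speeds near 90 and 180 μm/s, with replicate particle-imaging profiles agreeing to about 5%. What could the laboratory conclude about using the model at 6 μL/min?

The 25% uncertainty in K looks worrying, so it is worth tracing whether it reaches the velocity. In creeping flow of a power-law fluid, K sets the pressure gradient needed to drive a given flow. Because you adjust that gradient to match the pump, K cancels out of the velocity field. Only n affects the profile's shape, and a shift of 0.04 moves the centreline speed by roughly 1–2%. Variation between fills and days would have to be several times larger in n to exceed your 5% imaging agreement.

You might also wonder whether the mild shear thinning is real. Serum proteins can form a film at the rheometer's air–liquid edge, and your channel's shear rates, roughly below 1 s⁻¹, are probably lower than those you can measure reliably. But even a fully Newtonian medium would change little. At 4 μL/min through 1.5 mm², the mean speed is about 44 μm/s, and the Newtonian peak in a nearly square duct is about 2.1 times that, or 93 μm/s. That is only 3–4% above your prediction.

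Nor should anything new happen between the two tested flows. The Reynolds number is roughly 0.1, so inertia is negligible, and at fixed n the whole profile scales in proportion to flow rate. The imaging at 4 and 8 μL/min brackets the condition you want.

You can reasonably use the model at 6 μL/min and expect a centreline speed of about 135 μm/s, good to roughly 5%, for the same medium, temperature and tracers in the developed part of the channel. No further rheometry is needed for that purpose. The confidence applies to velocities, since any pressure drop or wall shear stress you calculate would still carry the uncertainty in viscosity.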